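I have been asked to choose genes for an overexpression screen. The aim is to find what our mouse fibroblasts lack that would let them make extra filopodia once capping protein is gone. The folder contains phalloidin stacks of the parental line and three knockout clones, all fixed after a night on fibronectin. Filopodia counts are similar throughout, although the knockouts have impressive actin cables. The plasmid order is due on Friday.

A gene list drawn up today could send us hunting for a missing factor when nothing is missing. On fibronectin, capping protein knockout fibroblasts can build excess stress fibers and focal adhesions without extra filopodia, yet form numerous filopodia where they adhere poorly. Strong spreading may raise membrane tension enough to block protrusion, though that is only a proposal. Before ordering anything, I need to change the surface.

I will seed the parental line and all three clones sparsely on bare glass, poly-L-lysine and fibronectin. For poly-L-lysine, I will start with 0.01% for 30 minutes and rinse with water. Fibronectin goes on at 20 µg/mL for one hour. Parental cells belong on every surface because their shape changes too. Serum must stay constant, since adsorbed proteins can make glass more adhesive.

A pilot at 3, 6 and 18 hours should help me find the earliest time when every line has attached and parental spreading has leveled off. I will then fix for 20 minutes in prewarmed 4% paraformaldehyde, pipetting gently to keep the loose cells. After staining with phalloidin and for vinculin, I will check that the brighter knockouts do not saturate the detector and project confocal stacks to include raised filopodia.

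I need the number of filopodia per cell and their lengths from edge to tip. The deciding calculation is knockout minus parental on each surface, followed by a comparison of those differences. Enlarged adhesions alongside those cables would support masking on fibronectin. On the weaker surfaces, I will record movies to separate growing filopodia from retraction fibers.

The increase on weak surfaces has not been well quantified, so I must measure ours. If it appears, these cells already have the machinery and the screen needs a new question. If it is absent everywhere, the search has a better basis. My recommendation will name the substrates either way.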